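An antibody test using respiratory syncytial virus particles is meant to show what binds their native surface protein. That protein refolds irreversibly during a few days of refrigeration, however, so antibodies against its native shape can appear to be absent.

Soaking heart muscle overnight in phosphate-free troponin is meant to provide a low-phosphate baseline. More phosphate can remain than expected, probably because tissue enzymes modify the new protein. In each case, waiting replaces the intended form with a later one.

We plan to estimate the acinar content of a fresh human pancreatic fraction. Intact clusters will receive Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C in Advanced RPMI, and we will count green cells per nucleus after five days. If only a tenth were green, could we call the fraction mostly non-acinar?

The measurement depends on an initial state surviving a long incubation, so it risks an undercount.

| Case | Initial form | Later form |
|---|---|---|
| Antigen | Native | Refolded |
| Troponin | Phosphate-free | Phosphorylated |
| Cells | Amylase promoter active | Duct-like, promoter fading |

A dark cell may therefore have been acinar, and a good fraction could be wrongly rejected.

Cold protects neither protein, but it does maintain acinar identity while permitting adenoviral transduction. Even then, labelling only approaches 30%, so judge purity by staining fresh cells for amylase. For better live labelling, apply each vector at a multiplicity of 100 overnight at 4°C, wash, and allow five days at 37°C.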